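Whenever success takes several steps, a measurement made partway through counts some eventual failures as successes.

Malaria parasites form cysts in a mosquito's gut before reaching its salivary glands. At moderate temperatures, cysts predict infectiousness well. Near 30 °C, however, most established infections never reach the glands, so gut dissections greatly overstate the number of infectious mosquitoes.

Likewise, bacteria carrying damaging edits in an essential gene can remain detectable by sequencing for generations, probably because spare enzyme capacity postpones the harm. An early sample makes those edits look tolerated. In both cases, being present is mistaken for being able to function.

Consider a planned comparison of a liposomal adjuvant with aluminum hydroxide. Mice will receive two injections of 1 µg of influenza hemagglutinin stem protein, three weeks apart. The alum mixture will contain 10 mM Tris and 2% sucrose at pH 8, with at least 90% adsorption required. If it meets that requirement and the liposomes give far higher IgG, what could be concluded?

The benchmark qualifies on an intermediate result, which cannot reveal failure further on. Bound protein corresponds to the gut cyst or the early sequencing read, and antibody production to gland infection or sustained growth. If the alum is weaker than its binding suggests, the liposomes' lead will be inflated. One could conclude only that they beat this particular preparation.

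The analogies cannot identify the fault, and sampling later, as one would with the bacteria, does not address it. For this antigen, limited mouse evidence points to salt. Low-salt Tris–sucrose gives over 90% adsorption but poor immunity, whereas a salted version binds similarly and works much better.

Before claiming superiority over alum, prepare it in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. Recheck adsorption and epitopes, then select the benchmark by antibody responses to 0.1, 1 and 10 µg of protein at a fixed aluminum dose.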